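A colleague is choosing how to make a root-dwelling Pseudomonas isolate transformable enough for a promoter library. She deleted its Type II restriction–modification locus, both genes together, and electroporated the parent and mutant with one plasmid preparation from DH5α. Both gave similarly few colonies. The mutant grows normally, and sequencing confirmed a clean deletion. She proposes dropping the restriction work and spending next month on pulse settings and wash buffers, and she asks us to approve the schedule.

The schedule is premature, because the system's contribution remains undetermined. Losing the methyltransferase can derepress a nuclease that attacks methylated DNA, including DH5α plasmid, so one strong barrier may have replaced another. How often this happens is unknown. She should inactivate only the endonuclease and divide that strain's transformants per microgram by the parent's, using plasmid with unprotected sites. Only a ratio tightly around one justifies dismissing this system. She should also test her existing mutant: preferring its own plasmid to parent-derived plasmid, and accepting methylated plasmid better once the methyltransferase is restored, would indicate a replacement barrier.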